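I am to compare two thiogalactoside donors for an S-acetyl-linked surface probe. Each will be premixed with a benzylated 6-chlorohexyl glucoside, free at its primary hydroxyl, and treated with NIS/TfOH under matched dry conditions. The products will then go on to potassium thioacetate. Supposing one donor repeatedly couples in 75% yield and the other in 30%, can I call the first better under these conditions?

What makes me pause is an activator going into a mixture when the target holds more of the element it attacks. A second reactive site can divert such a reagent, so that yields stop reflecting the intended coupling. Thioester-bearing acceptors can give almost nothing when premixed with thioglycosides, probably because the promoter attacks their sulfur, and they call for activating the donor first.

But the thioester has to be in the flask for that. My linker still ends in chloride during glycosylation, and only gains its sulfur in the next step. The acceptor's benzyl ethers and alkyl chloride tolerate this promoter, so ordinary premixing is appropriate.

I'll mix each donor with the acceptor, add NIS/TfOH and compare isolated yields. A repeatable gap that large would justify choosing the first donor.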